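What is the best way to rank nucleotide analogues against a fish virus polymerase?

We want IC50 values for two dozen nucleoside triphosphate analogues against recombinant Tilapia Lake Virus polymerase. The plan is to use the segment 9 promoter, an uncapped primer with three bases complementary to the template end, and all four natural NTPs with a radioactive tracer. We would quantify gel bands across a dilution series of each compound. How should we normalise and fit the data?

Switch to a two-match primer, ending in two Cs, before you collect anything to fit. With this polymerase, the three-match design extends poorly in ATP and UTP and gives no detectable product when CTP joins them. Your uninhibited control would probably be blank, leaving nothing to inhibit. Dropping to ATP and UTP would leave you with a weak signal and no positions at which to test incorporation of C or G analogues. The two-match primer works in partial and full mixes.

Natural CTP is suspected of outcompeting the longer primer, without proof so far. Since the support is one primer pair on repeated gels that nobody quantified, run both primers without compounds in the partial and full mixes first.

For each dose, sum the extended product, subtract the no-enzyme background, and divide by the similarly corrected vehicle control. Fit that fraction against log concentration, and inspect shortened products separately, since chain terminators can leave labelled RNA behind. Expect some read-through and two unassigned long products even without inhibitor. Run the whole screen on the two-match primer.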